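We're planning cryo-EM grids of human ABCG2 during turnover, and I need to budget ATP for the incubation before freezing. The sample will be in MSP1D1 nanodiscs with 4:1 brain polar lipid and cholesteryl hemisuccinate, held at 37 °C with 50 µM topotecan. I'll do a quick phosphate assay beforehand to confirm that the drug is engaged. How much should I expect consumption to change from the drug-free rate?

Your estimate hangs on a comparison with a motor that burns fuel even when it carries nothing. Loading such a motor can raise or lower consumption, depending on which kind of cycle finishes sooner. Because its surroundings influence that race, a fold change doesn't travel safely from one preparation to another.

In your case the discs make the empty transporter unusually quick. Borrowing a stimulation factor from liposomes would overestimate ATP use, and you might abandon a good sample when the increase failed to appear.

Expect a decrease. Topotecan is transported and stimulates ABCG2 in liposomes, but it slows hydrolysis in these nanodiscs, probably because the transporter takes longer to close on it. The protein isn't simply flat out, since the smaller estrone-3-sulfate speeds it further.

Get the size of the drop from a topotecan series on your grid preparation, starting with 2 mM ATP and 10 mM MgCl₂. Run drug-free, 50 µM estrone-3-sulfate and known inhibitor samples alongside. Then budget ATP from the absolute rate with topotecan, scaled to your protein concentration and incubation time.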